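Can something matter even though losing it changes nothing? A soil bacterium lacking the first gene for an antibiotic makes none in culture, yet can still protect roots. Its surroundings probably supply an intermediate that its remaining enzymes turn into the antibiotic.

Likewise, neurologically impaired mice can hang from a grid as long as healthy ones, probably by keeping still, hooking their hind paws and wrapping their tails. Both tests score an outcome without recording how it was reached.

**Exercise**

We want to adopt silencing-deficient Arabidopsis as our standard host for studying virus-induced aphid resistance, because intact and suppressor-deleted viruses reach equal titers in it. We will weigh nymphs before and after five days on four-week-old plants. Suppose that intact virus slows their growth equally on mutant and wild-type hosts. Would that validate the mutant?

**Solution**

Weight is another outcome with several possible origins, and when an alteration lets one replace another, the score can stay put. Here growth corresponds to root protection or hang time, and the host mutation is the alteration. Aphids stay small whether they avoid food or are poisoned by it, so we might adopt a host that models the wrong resistance.

Matching growth therefore cannot validate the mutant. On limited evidence, intact virus deters feeding on normal Arabidopsis but appears toxic on silencing-deficient plants.

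Test mock, intact and deletion treatments in both hosts. Record feeding electrically for 12 hours from about 15 adults per treatment, and move weighed nymphs, including mock controls, to healthy wild-type plants. Reduced phloem ingestion with recovery indicates deterrence, while undiminished ingestion without recovery indicates toxicity. Accept as a model only a treatment that reproduces the mechanism of intact virus in wild-type plants.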